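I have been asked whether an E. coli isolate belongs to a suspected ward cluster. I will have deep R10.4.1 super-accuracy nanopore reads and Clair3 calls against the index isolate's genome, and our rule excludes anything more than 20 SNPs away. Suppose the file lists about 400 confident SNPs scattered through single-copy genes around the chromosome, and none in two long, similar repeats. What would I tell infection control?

The two empty repeats make me pause. In E. coli ATCC 25922, Clair3 and most other callers overlook real SNPs in a pair of long, similar repeats that differ densely from the reference, even with reads this good. The strain ends up looking closer to its reference than it is. If I were about to claim a close match that depended on these repeats, I would need reads anchored in unique flanks to support each copy.

But I would already have about 400 confident differences in single-copy genes, against a limit of 20. Those calls do not depend on what either repeat contains. If both copies truly match, the isolate is roughly twenty times over the limit. If they conceal dozens of SNPs, it is further over. Recounting reads, running Medaka or assembling the repeats could not change my answer.

I will use the standard Clair3 output without extra work. On those figures, I would tell infection control that the isolate exceeds the threshold and falls outside the cluster.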